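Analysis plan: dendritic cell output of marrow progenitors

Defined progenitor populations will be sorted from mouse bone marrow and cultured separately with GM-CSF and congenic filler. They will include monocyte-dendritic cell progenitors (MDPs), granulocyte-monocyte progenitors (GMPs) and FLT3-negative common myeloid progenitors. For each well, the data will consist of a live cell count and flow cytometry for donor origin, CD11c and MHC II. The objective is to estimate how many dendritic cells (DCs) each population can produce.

Each population will be evaluated at its own peak within a 21-day observation period. MDP-derived DCs peak by about day 7, whereas GMP-derived DCs peak beyond day 14, and FLT3-negative common myeloid progenitors are similarly slow. A shared endpoint at days 6–9 would make slow producers look like poor producers, and a short extension would leave that bias in place.

1. Culture. Wells in 48-well plates will receive 500–1,000 progenitors, at an equal input across groups, and 50,000 filler cells. Half the medium will be replaced with fresh GM-CSF medium at intervals of three to four days.
2. Sampling. Separate replicate wells will be assigned to days 7, 14, 17 and 21. Only floating and loosely attached cells will be taken, using gentle pipetting.
3. Gating. DCs will be defined as live, donor-marked, CD11c+ MHC II-high events. MHC II-intermediate precursors and macrophage-like cells will not be counted.
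4. Primary outcome. Yield will be the product of the live count, the donor fraction and the DC fraction among donor cells. Percentages will be secondary because they can increase in a shrinking culture.
5. Comparison. We will report each population's full curve, highest yield and corresponding day. No slow population will be classed as unproductive on its first-week count. If only one late collection proves feasible, it will fall within days 16–21.
6. Phenotype. CD32b will be stained after we verify that CD16/32 blocking does not interfere. Late GMP-derived DCs should be mainly positive and early MDP-derived DCs mainly negative. It will not be used to assign lineage, because MDP-derived DCs also express it by day 21.

Phenotypic differences between peak harvests will be reported as confounded with culture age. The expected timing has been established in only one laboratory, using conditioned medium, so our measured curves will take precedence over it.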